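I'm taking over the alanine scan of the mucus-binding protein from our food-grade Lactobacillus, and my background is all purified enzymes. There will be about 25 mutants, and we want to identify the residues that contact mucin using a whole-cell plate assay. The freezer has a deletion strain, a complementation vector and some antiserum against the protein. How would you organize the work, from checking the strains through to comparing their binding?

I'd establish the assay with control strains first, then measure both binding and surface display for every mutant. Unlike with purified enzymes, you don't set the protein concentration, so poor display can look like a lost contact.

1. Confirm the deletion by PCR and blot. Compare the parent, the deletion with empty vector and the deletion expressing wild type. You want restored binding, ideally at least fivefold above background.

2. Set up the assay. Start with 100 µg/mL mucin overnight at 4°C, block, and add 100 µL of washed cells at OD600 0.5 for an hour at 37°C. Wash three times and read with crystal violet, or prelabel cells fluorescently for greater sensitivity. Include blocker-only wells and titrate cells to stay below saturation.

3. Build and sequence the mutants. Use a structure or prediction to favour exposed residues, leaving the secretion and anchoring signals alone. Harvest everything at the same growth phase.

4. Measure display by ELISA on intact cells, using antiserum preadsorbed against the deletion strain. A substitution can weaken antibody recognition too, even with a polyclonal, so check low readings by surface shaving with protease and blotting. If the serum proves unreliable, use a common exposed tag away from the binding domain.

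5. Compare binding using three independent cultures in triplicate wells, with complemented wild type and empty vector on every plate. Subtract background and plot binding against display. If expression is tunable, a wild-type titration shows how much binding to expect at each level.

6. Follow up mutants that display normally but bind poorly. Purify those binding domains, check folding by circular dichroism or thermal shift, and measure mucin binding. Well-folded, weak binders are your likely contacts, though proving contact takes structural evidence.

Use one mucin lot throughout, and check suspensions for clumping, which can masquerade as strong adhesion.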